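Methods that amplify or capture a mixture recover its members unequally, so a low count need not mean that little was there.

In plant transcript cloning, a major form can appear minor with one primer and dominant with another, probably because the forms have different leaders. Sequencing more clones from the first reaction only confirms its bias.

In microRNA profiling, one counting panel can miss the species that dominates induced neurons, although quantitative PCR finds it readily. The cause is unknown, so these cases share a pattern and not necessarily a mechanism.

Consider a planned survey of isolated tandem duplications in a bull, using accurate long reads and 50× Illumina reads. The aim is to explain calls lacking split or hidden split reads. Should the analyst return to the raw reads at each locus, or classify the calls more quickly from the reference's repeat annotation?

The junction stands where the undercounted transcript and microRNA stood. Annotation cannot reveal whether it was recovered, and so invites blaming identical repeats too often. In humans, about three quarters of unsupported duplications have distinguishable junctions with few correct reads, probably through poor sequencing. In cattle this remains a suspicion, which the raw reads can test.

Assemble accurate alternative alleles with 2 kb flanks. Determine what fraction of read-length breakpoint windows align better to the reference once it includes the duplication, taking under 0.3 as uninformative. Then count error-free Illumina reads across each breakpoint. If poor sequencing is responsible, junctions scoring at least 0.5 should show far fewer such reads than the bull's supported duplications.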